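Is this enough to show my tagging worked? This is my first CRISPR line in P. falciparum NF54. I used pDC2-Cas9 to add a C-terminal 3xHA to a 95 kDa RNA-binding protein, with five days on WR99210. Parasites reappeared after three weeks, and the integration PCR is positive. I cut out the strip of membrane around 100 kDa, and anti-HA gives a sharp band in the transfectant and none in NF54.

Comparing transfectant with parent is standard, but it cannot distinguish your protein from other HA proteins you introduced. Check your map: pDC2 Cas9 is often 3xHA-tagged and can remain after five days' selection, giving a 168 kDa band plus an apparent breakdown product around 95 kDa.

If yours is tagged, probe an uncut membrane from a long gel, adding a stage-matched Cas9-expressing line with no other HA protein. That lane must show the 168 kDa band. Trust your band only if both controls lack it. Overlapping bands call for a target-specific antibody or another tag.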